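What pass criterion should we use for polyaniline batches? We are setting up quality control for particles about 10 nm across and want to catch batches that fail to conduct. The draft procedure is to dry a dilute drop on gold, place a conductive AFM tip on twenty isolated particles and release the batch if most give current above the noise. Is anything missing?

The instrument reports all current flowing between tip and gold, whatever its route. On some setups even insulators give current below about 20 nm, which may reflect tip–substrate leakage, so a bad batch could pass. Experience differs across labs, and your limit could be far lower. Check it with 10 nm polystyrene and gold particles, matching tip, force and substrate. Bracket each run with bare-gold sweeps and save every sweep's tip height. Release batches on this test only if, at the polyaniline's measured height, polystyrene shows just noise while gold conducts strongly.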